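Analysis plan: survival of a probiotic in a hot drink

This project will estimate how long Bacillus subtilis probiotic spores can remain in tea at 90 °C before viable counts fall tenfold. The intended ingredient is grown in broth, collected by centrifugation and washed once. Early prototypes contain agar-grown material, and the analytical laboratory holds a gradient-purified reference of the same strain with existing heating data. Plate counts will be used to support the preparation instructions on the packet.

The primary estimate will come from the ingredient at the purity actually sold. Lightly washed Bacillus spores withstand wet heat longer than purified spores from the same harvest, so the reference could understate survival. The gap tends to be larger after growth on agar, so the prototypes cannot stand in either. Similar core water, calcium dipicolinate and germination will not count as evidence of equivalence, because resistance can change while these stay constant.

**Preparation.** Each sample's record will state its sporulation format, washes, sonication, gradient treatment and preheating. At least two independent production harvests will be split into once-washed and purified fractions, with equal counts, refrigeration time and preheating. Any comparison between strains will use identical cleanup.

**Purity.** Microscopy will document clumps, debris, vegetative cells and germinated spores. Suspensions at OD600 50 will be pelleted and supernatant protein estimated at 280 nm. Approximate guides are 0.3–0.8 mg/mL for crude material, 0.1–0.2 for repeatedly washed material and below 0.01 for purified material. Protein will not be used to adjust survival times.

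**Estimation.** Fractions will be heated in tea at serving concentration and plated at intervals. We will plot log10(N/N0), where N is the surviving count and N0 the initial count, and read the time at −1. We will report D = −1/slope only for straight curves and will not pool fractions.

**Decision.** Packet instructions will follow the least resistant batch of actual ingredient, because the aim is survival. Any equipment kill step will instead follow the slowest-dying relevant preparation, plus heating lag and a batch margin, verified at the coldest point with enough spores to show the reduction. Changed washing will trigger remeasurement.

**Limits.** Support comes from a few strains, mainly in dense aqueous suspensions, and the mechanism is unproven. The paired fractions will show whether purity matters in tea.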